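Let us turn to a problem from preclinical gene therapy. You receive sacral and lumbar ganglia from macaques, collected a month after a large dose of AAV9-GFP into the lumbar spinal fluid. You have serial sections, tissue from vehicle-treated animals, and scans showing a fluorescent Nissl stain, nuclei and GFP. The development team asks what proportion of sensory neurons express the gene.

Most of you would circle the Nissl-stained neurons and ask which are green. That assumes the treatment spares the stain. Yet heavily expressing neurons can become Nissl-negative, so the cells you skip are positives, and your answer comes out low.

So look twice. On the first pass, hide GFP and circle neurons with visible nuclei. That total is N, of which P exceed a threshold set on vehicle tissue. On the second, display GFP without saturation and find uncircled positive cells with neuronal size, form and a nucleus. That is A. For each animal, write down 100 × (P + A)/(N + A) next to 100 × P/N. This is a logical correction that still lacks validation, and you must measure whether it matters in macaques.

Now, what about neurons that died? They can leave nests of small satellite cell nuclei. Record those nests, but never count them as neurons. Have neighboring hematoxylin and eosin sections graded blind, from healthy, through mononuclear cell accumulation, to nodules replacing neurons. If lesions appear, give the team those grades and explain that you counted only the survivors.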